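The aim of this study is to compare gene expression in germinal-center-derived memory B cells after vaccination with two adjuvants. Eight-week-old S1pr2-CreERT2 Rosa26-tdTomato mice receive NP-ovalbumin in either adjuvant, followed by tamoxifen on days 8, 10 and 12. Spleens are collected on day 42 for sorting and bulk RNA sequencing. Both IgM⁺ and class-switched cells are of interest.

Memory will be defined by the reporter and a resting phenotype. That definition can fail when Cre is active in developing B cells, as reported with constitutive BAC Aicda-cre and sensitive reporters, though not by all laboratories. Labeled naive descendants then enter the mature gate, which is checked by comparing transitional with mature labeling.

Here Cre is controlled by S1pr2, which in the B lineage marks germinal center cells and their activated precursors, and it is induced during the response. That developmental source of label is therefore absent, and the conventional gate is appropriate.

We will sort live, single CD3⁻CD19⁺B220⁺CD138⁻ cells that are CD38⁺GL7⁻Tomato⁺. All isotypes will be retained, with no requirement for CD73, CD80 or PD-L2, because such restrictions would discard memory cells that we want to study.

Each mouse will provide one library. Counts will be modeled with adjuvant and sort day as factors, at a false discovery rate of 5%. Isotype proportions will accompany the results, and conclusions will apply to descendants of cells labeled during the tamoxifen window.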